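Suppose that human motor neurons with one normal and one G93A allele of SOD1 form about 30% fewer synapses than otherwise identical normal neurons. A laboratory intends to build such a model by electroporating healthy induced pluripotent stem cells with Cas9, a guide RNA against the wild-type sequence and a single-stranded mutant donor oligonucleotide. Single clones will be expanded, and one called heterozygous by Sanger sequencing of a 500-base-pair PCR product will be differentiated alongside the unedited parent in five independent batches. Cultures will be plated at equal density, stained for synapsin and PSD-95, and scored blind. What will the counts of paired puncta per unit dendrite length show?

Let's follow the mutation from the donor to the puncta. Cas9 can cut both alleles, and we want one repaired from the oligonucleotide and the other left intact. Could a clone look heterozygous while carrying the wrong dosage? A large deletion or loss of heterozygosity can hide an allele from PCR, but then we would see only one sequence, and the clone would look homozygous. Seeing both bases tells us that both versions are present, and a small indel at the cut would show in the trace. To fool us, we would need something like a duplication or a mixed colony. Both are possible, but a clean, roughly balanced trace from a single clone makes them minority outcomes.

Next we carry that genotype through expansion and differentiation. The mutant allele stays under its own promoter, so we expect the intended expression. However, cloning can also capture an unrelated change that affects maturation, and all five batches would inherit it. It would need to shift synapse density by tens of percent to erase or mimic our effect. That can happen, but nothing here suggests it or gives it a direction. A second clone or a reverted line would firm up the attribution.

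Finally, we turn synapses into a number. Paired synapsin and PSD-95 puncta mark excitatory contacts onto dendrites, so we are leaving out neuromuscular and inhibitory synapses. Dividing by length could also hide a deficit if mutant dendrites shrank in proportion, but we would need roughly 30% shortening to cancel it, and we have no reason to assume that. The tracings will show us anyway.

So we should expect about 30% fewer paired puncta per unit dendrite length in the edited neurons, or roughly 0.7 times the parental value, with some scatter between batches. Hidden dosage errors are unlikely to change that.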